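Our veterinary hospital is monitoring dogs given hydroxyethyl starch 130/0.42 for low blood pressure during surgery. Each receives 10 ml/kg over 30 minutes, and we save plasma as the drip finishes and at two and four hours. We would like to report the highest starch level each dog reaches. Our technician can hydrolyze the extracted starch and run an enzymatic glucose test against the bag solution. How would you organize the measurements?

Measure every hydrolysate and bag standard with o-toluidine as well, and take your peaks from that assay. The enzyme test overlooks substituted glucose, and circulating starch becomes more substituted while the drip runs. In pigs, most of that change precedes the first sample, leaving o-toluidine about 15–30% higher through four hours. Dogs may differ, so compare your paired readings at each time. Establish assay agreement with freshly spiked, ice-cold blank dog plasma processed immediately. Never use the end-of-drip sample for this, since it may already differ from the bag.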